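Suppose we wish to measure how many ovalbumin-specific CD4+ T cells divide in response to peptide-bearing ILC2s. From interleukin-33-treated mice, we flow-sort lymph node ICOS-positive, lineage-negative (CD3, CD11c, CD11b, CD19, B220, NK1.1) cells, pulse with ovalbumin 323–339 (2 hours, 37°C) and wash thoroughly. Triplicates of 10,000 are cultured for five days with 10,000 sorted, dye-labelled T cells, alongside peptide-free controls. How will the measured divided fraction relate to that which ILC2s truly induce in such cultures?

Let's start with what could make a T cell lose dye in these wells other than an ILC2 showing it peptide. The obvious candidate is a stray dendritic cell, which would be pulsed along with everything else and could activate many T cells. Our peptide-free wells wouldn't expose it, because its effect would also depend on peptide.

So how many would we need? Roughly a hundred dendritic cells per well could give appreciable proliferation, and that is 1% of our sorted population. But to pass our gates, a dendritic cell must look negative for CD11c, CD11b and B220 while also looking positive for ICOS. Interleukin-33 has also made ILC2s plentiful, so we aren't fishing for a vanishingly rare population. With a competent singlet sort, we'd roughly expect somewhere from none to a handful per well. They might add a little division, which would matter if the response were barely detectable, but they are unlikely to account for a substantial one.

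Could peptide carry over and be presented by something else? We have washed thoroughly, the responders are sorted, and mouse T cells don't make appreciable MHC class II of their own. That leaves little free peptide and very few other cells to present it. Any division driven by cytokines alone should appear in the peptide-free wells.

We should therefore expect the measured divided fraction, read against the peptide-free background, to closely reflect what the ILC2s truly induce, with at most a small excess from contaminants. We gate on live CD4+ T cells as usual, so unlabelled ILC2s aren't counted as divided. If we want the fraction of starting T cells that responded, we divide each generation's count by two for every division it has undergone before calculating it.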